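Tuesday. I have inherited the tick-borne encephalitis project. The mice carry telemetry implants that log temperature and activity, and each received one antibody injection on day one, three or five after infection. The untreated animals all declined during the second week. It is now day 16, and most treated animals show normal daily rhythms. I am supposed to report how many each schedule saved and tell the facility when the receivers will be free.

I can't give that number yet. I would see normal traces if the mice had controlled the infection, but I could also see them if the antibody were just holding it back. An intact immune system doesn't settle which is happening. Neurotropic viruses can rebound two to three weeks after a dose, and deaths can come more than two months after infection. My main job is therefore to keep these animals under observation. I'll book four months, with humane endpoints throughout.

What else do I need?

First, I'll keep the three schedules separate and use an imaging cohort to check that they span nervous system invasion. I expect day one to do best. Evidence for a later dose ever winning is slim, but long-term survival must decide.

Second, I need the serum half-life. The fraction left is 0.5^(days since dosing/half-life). If the half-life were 13 days, my day-three group would still have half its antibody today and could be just entering the rebound period.

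Third, telemetry can't locate virus. The imaging cohort needs repeated views of the inoculation site, spine and brain. Clear early brain scans won't reassure me much, whereas rising signal could give days of warning.

Fourth, I want treated mice without adaptive immunity, to see how much time the antibody buys without it. If normal mice rebound on the same schedule, their own response has probably failed.

Fifth, I'll request an equally neutralizing antibody with disabled Fc functions, since survival may depend heavily on those functions.

Sixth, I'll run quantitative RT-PCR on survivors' tissues. Imaging can miss fewer than roughly 10,000 transcripts per microgram of brain RNA.

Other labs' findings are mixed, so I must see whether relapse happens in our model, and be cautious about small groups. Today's report will say "well at day 16, outcome pending."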